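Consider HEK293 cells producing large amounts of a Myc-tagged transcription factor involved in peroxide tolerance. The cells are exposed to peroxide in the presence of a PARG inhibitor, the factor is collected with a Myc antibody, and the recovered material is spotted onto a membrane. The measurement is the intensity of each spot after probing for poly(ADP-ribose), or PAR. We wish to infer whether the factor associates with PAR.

Below saturation, signal scales roughly as recovered bait × affinity × available PAR. Available PAR equals polymer made minus polymer degraded, and PARG inhibition reduces only degradation. If abundant bait suppresses synthesis, as CHD6 does, even a good binder gives almost no signal.

It follows that we must first compare peroxide-induced total PAR between bait and tag-only cells, with PARG inhibited in both. If the bait erases most of it, we fix that term externally: load streptavidin beads with biotin-PAR, add extract, wash, and blot for Myc. Biotin-only beads and tag alone define background, and a known binder verifies capture.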